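Can simply growing a culture undo an experiment? Consider bacteria in which a gene for using their only food is artificially repressed. Starting repression at inoculation can hinder them less than starting it during growth. One unproven explanation is that the least repressed cells become the majority.

Consider also hamster cell mutants used as controls because they lack certain surface sugars. Cells that make the sugar, whose source is unknown, can fill the flask in a few weeks, and every replicate from that flask repeats the error. The common pattern is that a defect fades from a population before it is measured.

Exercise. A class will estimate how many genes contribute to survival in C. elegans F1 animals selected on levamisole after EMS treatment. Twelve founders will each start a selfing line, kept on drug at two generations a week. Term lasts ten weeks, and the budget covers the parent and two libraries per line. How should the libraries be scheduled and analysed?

Solution. These lines reproduce while awaiting measurement, so alleles that reduce fertility can drop out. A selected F1 may carry single copies of two recessive loss-of-function mutations that act together. Further selection can fix one that suffices when homozygous, while probably allowing a partner in an essential gene to be purged. Worms free of that partner correspond to the cells that take over, although they arise by segregation.

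Unless selection or linkage maintains it, the partner's carriers make up 2/(2^n + 1) of fertile animals after n generations, or about 6% by the middle of week three. Duplicate libraries at the end of term could agree perfectly and both undercount.

Spend one library on each founder's first descendants, without backcrossing, and freeze their siblings. Use the second for a later comparison. Analyse heterozygous calls with a generous allele-fraction window, and keep variants that subsequently vanish, even when the late line breeds true and one gene rescues it. Score a founder as a single-gene case only when one recreated heterozygous allele reproduces its survival.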